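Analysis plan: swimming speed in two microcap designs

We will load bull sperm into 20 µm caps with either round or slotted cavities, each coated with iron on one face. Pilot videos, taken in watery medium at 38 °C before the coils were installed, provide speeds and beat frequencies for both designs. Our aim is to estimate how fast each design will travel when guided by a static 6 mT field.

Each track arises from a flagellum whose beat responds to how its head is held. Steering fields increase distance per beat with little frequency change, probably by restraining yaw and altering the waveform. Pilot speeds could therefore be about 40% too low.

We will provisionally multiply them by 1.6. Because evidence for that factor is limited, we will film each design at zero and 6 mT, comparing path speed v, beat frequency f and v/f separately. Empty caps will control for magnetic pulling. Our final estimates will use the field-on measurements.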